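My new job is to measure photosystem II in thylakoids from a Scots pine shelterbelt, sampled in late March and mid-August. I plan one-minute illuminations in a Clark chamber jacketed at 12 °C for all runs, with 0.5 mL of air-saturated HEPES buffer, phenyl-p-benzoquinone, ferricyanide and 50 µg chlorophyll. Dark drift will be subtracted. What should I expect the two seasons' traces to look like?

The obvious worry is that the electrode's response changes with temperature, but the jacket keeps that the same throughout.

Less obviously, I'm looking for a small addition to a large stock of something the sample might also use. A well-supplied consuming reaction can cancel the addition or overtake it, and if it sleeps during the baseline, subtraction corrects nothing.

The stock here is dissolved oxygen, and pine has a light-driven uptake, probably through flavodiiron proteins, that my acceptors won't stop. I couldn't deduce its seasonal pattern, but it's known to be stronger in early spring. So August should rise and may turn down after about half a minute, while March should show net consumption. I'd underestimate both and might mistake a partial spring decline for total shutdown.

To compare pine samples, I need to begin without oxygen. I'll bubble nitrogen through the closed chamber until it reads zero, and add thylakoids in the dark. They carry oxygen in, so the gas stays on until zero returns, about 8–10 seconds. Then it's gas off, seal without bubbles, and light on promptly for 60 seconds, identically for every sample. I'll report early slopes and one-minute yields as net values. Run that way, both seasons should rise, with spring yielding somewhere around two-fifths as much as summer.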